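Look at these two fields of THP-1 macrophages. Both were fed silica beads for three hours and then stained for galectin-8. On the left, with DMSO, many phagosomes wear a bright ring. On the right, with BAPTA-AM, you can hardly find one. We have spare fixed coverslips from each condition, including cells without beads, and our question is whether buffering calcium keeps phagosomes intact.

Those dark phagosomes could be just as broken, or worse. Galectin-8 can need a local calcium leak to summon it, and BAPTA soaks up that signal. So stain the spare coverslips for both galectin-8 and galectin-3, which still arrives under chelation. Count all galectin-3-positive phagosomes per cell, whether or not they carry galectin-8, subtract each condition's bead-free baseline, and compare. That is your damage measurement, bearing in mind that it favours large ruptures and can miss small ones. Score galectin-8 separately, as the cell's response to the injury.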